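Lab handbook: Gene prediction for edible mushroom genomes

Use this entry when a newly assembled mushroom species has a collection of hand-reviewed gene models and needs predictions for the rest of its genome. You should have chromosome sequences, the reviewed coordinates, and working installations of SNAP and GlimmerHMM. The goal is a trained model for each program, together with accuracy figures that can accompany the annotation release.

Establish a flank length for each program before adjusting anything else. A poor choice can erase the benefit of several times more training genes. SNAP may lose up to about ten points of exon accuracy with long flanks, while GlimmerHMM changes little or benefits. Pretrained and self-training models do not need this procedure.

1. Divide the reviewed genes into a test chromosome, a tuning group and a training group. Choosing settings on test genes would inflate the released figures.
2. Write out the training group with 250, 500 and 1,000 bases upstream and downstream. Recalculate exon positions and verify that the gene lists agree, so that only length varies.
3. Build a model from every file with every program, then run it along the chromosomes holding the tuning group. Flanks supply the intergenic training sequence, and one program's response does not predict another's.
4. Assess only the stretch from each reviewed start codon to its stop, because outside predictions may be undiscovered genes. Require both exon boundaries to agree. Calculate sensitivity as correct/reference exons and specificity as correct/predicted exons.
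5. Choose each program's length at the level the project depends on, whether nucleotide, exon or whole gene. A loss at one level can be invisible at another.
6. Store a separate export for each program unless their preferences coincide. Where sharing is unavoidable, follow the program most affected by length, since it has more to lose.
7. Confirm the ranking on resampled training genes, as gaps of a point or two may be chance. Then evaluate the test chromosome one time only.
8. Redo the selection after adding genes, because larger sets can be more affected.

If comparison is impossible and the genome is compact, give SNAP 250 bases provisionally. This advice has a small evidence base, may not carry over to mushrooms, and says nothing about lengths below 250 or above 1,000.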